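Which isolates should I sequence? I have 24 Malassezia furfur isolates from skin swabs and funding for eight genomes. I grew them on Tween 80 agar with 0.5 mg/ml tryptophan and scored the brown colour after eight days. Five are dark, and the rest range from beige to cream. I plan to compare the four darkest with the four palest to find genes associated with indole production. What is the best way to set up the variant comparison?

Check your pale group before paying for genomes. At that tryptophan level, Tween 80 agar can leave capable producers nearly colourless, so you could be sequencing producers on both sides. Browning varies by strain and responds to carbon and inorganic sulfur as well as nitrogen.

Rescreen all 24 on peptone-free mDixon: 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Use 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, with uninoculated blanks. On days 4 and 8, compare colonies and surrounding agar with each isolate's zero-dose plate, and rank where colour is unsaturated.

Then give anything pale about ten days on a second base, a glucose, salts and lipid medium containing sulfate. Neither base should contain added peptone or ammonium.

Sequence an isolate as a low producer only if it stays pale on both, grows comparably and is low in your target indoles by LC-MS. Nobody knows how often Tween 80 agar misclassifies isolates, so your rescreen is the check.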